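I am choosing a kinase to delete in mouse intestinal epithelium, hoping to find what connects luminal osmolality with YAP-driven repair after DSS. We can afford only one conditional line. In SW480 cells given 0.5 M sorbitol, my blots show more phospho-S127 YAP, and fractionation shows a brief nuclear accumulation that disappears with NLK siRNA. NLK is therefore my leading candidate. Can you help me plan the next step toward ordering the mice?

Osmotic effects on YAP phosphorylation change sign with intensity: 0.2 M sorbitol or more raises it, while 0.1 M lowers it and induces target genes. Recovery from DSS corresponds to only about 0.1 M, so your data probably nominate the wrong kinase. Before ordering, repeat at 0.1 M for 20 minutes, measuring phospho-YAP over total YAP, plus CTGF and CYR61 transcripts. Choose OXSR1 if its knockout abolishes both responses while NLK knockdown spares the phosphorylation drop. Other labs report mixed results, so first verify the reversal across 0 to 0.4 M.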